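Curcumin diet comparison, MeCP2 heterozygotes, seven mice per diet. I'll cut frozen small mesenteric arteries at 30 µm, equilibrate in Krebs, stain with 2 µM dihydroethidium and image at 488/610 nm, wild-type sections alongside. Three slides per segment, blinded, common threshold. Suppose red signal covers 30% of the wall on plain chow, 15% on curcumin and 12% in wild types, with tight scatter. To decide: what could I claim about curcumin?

Plain-chow heterozygotes sit 18 percentage points above wild types, and curcumin removes 15 of those, or roughly four fifths of the excess. I'll average the slides to give one value per mouse, so n is seven per diet. With tight scatter between animals, a gap that large is convincing, and blinding and a common threshold keep my own choices from creating it.

Could curcumin be interfering with the readout, given that it is coloured and fluorescent? To fake this drop, it would have to absorb much of the excitation light or the red emission. It absorbs mainly around 420 to 430 nm, much less at 488 nm and essentially not at 610 nm. Oral curcumin is also poorly absorbed and rapidly conjugated, so very little will be present in a 30 µm section equilibrated in Krebs. Any fluorescence of its own would add signal, which is the wrong direction to explain the result. Dye interference is not a credible cause of a fall from 30% to 15%.

The wording should match the measurement. Red fluorescence comes from oxidized dihydroethidium, including both the superoxide product and less specific ethidium, so I'll describe it as an index of reactive oxygen species. Area above threshold is not proportional to production rate, so the halving refers to stained area. I'll give the remaining three-point difference from wild type with its confidence interval.

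I could claim that dietary curcumin markedly lowers the elevated oxidant signal in the small mesenteric arteries of MeCP2 heterozygotes, halving the dihydroethidium-positive wall area and bringing it close to the wild-type level, consistent with reduced vascular oxidative stress.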